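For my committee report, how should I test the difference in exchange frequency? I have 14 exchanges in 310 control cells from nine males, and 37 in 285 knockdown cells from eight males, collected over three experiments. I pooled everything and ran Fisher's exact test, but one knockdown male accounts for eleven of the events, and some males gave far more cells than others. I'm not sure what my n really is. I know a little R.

Your n is the number of males, nine control and eight knockdown. Cells from one male aren't independent, so the pooled Fisher's test probably overstates the evidence.

I'd use a quasi-Poisson model, which allows for unequal cell numbers and extra variation between males. With one row per male, control as the reference level and both groups represented in each experiment, run:

`fit <- glm(exchanges ~ factor(experiment) + group + offset(log(cells)), family = quasipoisson, data = d)`

Then `drop1(fit, test = "F")` gives the test, and `exp(coef(fit))` and `exp(confint(fit))` give the rate ratio and its interval. If you scored each cell simply as yes or no, use `cbind(exchanges, cells - exchanges)` as the response, with `quasibinomial` and no offset, which gives an odds ratio.

Keep the male with eleven events unless something was technically wrong, but also report the fit without him. For a check with fewer assumptions, shuffle group labels among males within each experiment and compare mean rates.

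In the report, plot each male's rate, sized by cell count and colored by experiment. Give the pooled rates of 4.5 and 13.0 exchanges per 100 cells as description, followed by the model's ratio and 95% interval. If the interval is wide, more males will help more than extra cells per male.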